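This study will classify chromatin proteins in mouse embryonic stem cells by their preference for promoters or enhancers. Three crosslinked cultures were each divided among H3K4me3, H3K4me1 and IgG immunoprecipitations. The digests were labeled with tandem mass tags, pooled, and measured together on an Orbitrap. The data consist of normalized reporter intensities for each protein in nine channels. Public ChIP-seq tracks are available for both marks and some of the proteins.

We will average replicate intensities, require fivefold enrichment over IgG, and assign provisional classes from the H3K4me3/H3K4me1 ratio. Values above one will suggest promoters, and values below one will suggest enhancers.

Before viewing the ratios, we will flag all PRC1 and PRC2 subunits as unreliable. Isobaric labeling changes the quantification, but each pulldown still reflects the marks on all the fragments a protein occupies. Polycomb domains extend around repressed promoters and carry similarly low amounts of both marks. We therefore expect ratios near one, with PRC2 slightly favoring H3K4me1. Even a statistically significant lean will be reported as possible binding around repressed promoters, since precise measurement cannot remove this bias. Other near ties will be reported as ambiguous.

Support for this expectation is limited to emPAI data from one cell line, so we will check it here. We will correlate binned ChIP-seq signal with each mark and examine whole domains with several kilobases of flank. The margins of incorrect calls will set our near-tie cutoff, and accuracy will be given by class, including and excluding Polycomb.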